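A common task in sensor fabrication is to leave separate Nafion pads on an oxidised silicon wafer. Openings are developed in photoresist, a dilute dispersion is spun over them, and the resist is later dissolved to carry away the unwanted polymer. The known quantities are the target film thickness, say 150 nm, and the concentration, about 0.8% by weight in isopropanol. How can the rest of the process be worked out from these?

Begin with how the film forms. Solvent leaves while polymer stays, so conservation of polymer volume gives:

wet thickness ≈ dry thickness / solids volume fraction.

Nafion is about 2.5 times denser than isopropanol, making 0.8% by weight roughly 0.3% by volume. The film therefore comes from 0.15 µm / 0.003 = 50 µm of liquid.

Now let that level fall. A 1.5 µm wall, although ten times the dry film, stays submerged until about 97% of the volume has gone. That encourages a continuous sheet, which can tear or pull pads away. A 20 µm wall emerges while the dispersion can still flow into separate pools.

Hence start with **15–20 µm of resist**, about a hundred times the dry film. Spin one part 5% Nafion in five parts isopropanol at 750–1000 rpm for 3–10 seconds, oven-cure at 120 °C for 20 minutes, and lift off under conditions established on a coupon.

This argument is a plausible explanation of limited experience with millimetre-scale devices, and it fixes no minimum height. Check the coupon for thickness, rims, and missing or bridged pads.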